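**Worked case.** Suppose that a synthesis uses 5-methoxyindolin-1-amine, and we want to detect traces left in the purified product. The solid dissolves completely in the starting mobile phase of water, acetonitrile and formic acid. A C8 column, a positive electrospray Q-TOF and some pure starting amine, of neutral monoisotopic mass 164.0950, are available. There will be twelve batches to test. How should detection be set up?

Incomplete extraction, the customary worry with solids, does not arise when the whole sample dissolves. More relevant is that an easily transformed molecule will receive a good deal of energy before it is identified. Under such conditions, reactions besides the intended one can open up, depleting the predicted species and supplying a plausible neighbour. Chemists who heat certain sulfur-bearing biaryls with thiolate just to remove methyl groups can lose a sulfur atom as well, possibly because an aromatic ring results.

An indoline can likewise gain an aromatic ring, by giving up two hydrogens. If this happens during ionisation or in solution, the protonated amine will be underrepresented, and the product will seem purer than it is.

Easily oxidised amines can indeed register mainly as [M+H−2H]⁺. The related indapamide impurity C is best sought at m/z 147.0917, with 149.1073 as weak support. For the methoxy compound this remains a suspicion, so extract both 165.1022 and 163.0866 at ±0.003 Da, favouring neither. Inject fresh standard in full scan at low collision energy, then select the ion with the better reproducible signal-to-noise ratio in spiked product. The corresponding aminoindole also gives 163.0866, so run it too if available, and accept a peak as the starting amine only at that amine's retention time.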